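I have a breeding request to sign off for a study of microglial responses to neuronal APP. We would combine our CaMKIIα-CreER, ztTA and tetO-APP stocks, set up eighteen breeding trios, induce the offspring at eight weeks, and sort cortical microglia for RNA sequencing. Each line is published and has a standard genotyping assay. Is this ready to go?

The credentials are all for individual lines, while the experiment depends on their working in succession. A cascade can be silenced at any junction, and success in other company doesn't test these particular junctions. If the route from Cre through tTA to APP is dead, we'll pay to sequence unexposed microglia and call them unresponsive.

There is specific reason to expect that here. For all its CAG promoter and strong showing with a reporter, ztTA produces no detectable cortical transgene with these partners. ROSA-LNL-tTA doubles or triples total APP. The difference is unexplained and thinly documented, but sufficient to set my default.

I'll return the request with ROSA-LNL-tTA substituted and the eighteen trios on hold. First we need about four mice apiece for nontransgenic, responder-only, converter-plus-responder, untreated triple and treated triple groups. I'll approve expansion when cortex taken two weeks after induction shows a 6E10 band and increased total APP by Y188.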